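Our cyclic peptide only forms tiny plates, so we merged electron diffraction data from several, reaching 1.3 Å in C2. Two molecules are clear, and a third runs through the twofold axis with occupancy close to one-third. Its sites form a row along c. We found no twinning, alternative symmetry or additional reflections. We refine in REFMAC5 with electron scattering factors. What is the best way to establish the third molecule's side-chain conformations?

Separate it from its overlapping mate in a temporary supercell, since recontouring cannot. If packing and symmetry permit, triple c and reindex as (h, k, 3l). Model orientation, mate and vacancy using one fully occupied peptide, keeping the translated ordered molecules identical. Most importantly, extend your free-R flags over all unmeasured reflections, so REFMAC5 inserts calculated terms that disentangle the map. Rebuild, then collapse to the measured cell at 0.33 occupancy and refine for deposition. These maps favor the model, and the approach is unproven with electrons, so check geometry, R-free and difference density afterward.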